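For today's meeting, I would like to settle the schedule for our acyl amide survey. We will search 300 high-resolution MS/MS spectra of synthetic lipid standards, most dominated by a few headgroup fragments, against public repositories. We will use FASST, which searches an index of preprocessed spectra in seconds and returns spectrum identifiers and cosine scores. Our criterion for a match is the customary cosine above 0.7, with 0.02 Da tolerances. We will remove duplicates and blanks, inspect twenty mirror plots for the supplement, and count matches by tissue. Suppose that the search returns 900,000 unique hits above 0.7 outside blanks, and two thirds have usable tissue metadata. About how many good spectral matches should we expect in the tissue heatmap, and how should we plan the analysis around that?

The arithmetic gives 600,000, provided that a hit above 0.7 is a good match. Duplicates, blanks and missing metadata are already accounted for, and 0.02 Da is reasonable for high-resolution data, so none of those changes the estimate. That leaves the score itself.

The customary threshold earns its meaning when reasonably complete spectra share several informative fragments, and when unshared peaks count against the match. Your standards have only a few dominant headgroup ions, and FASST compares them with preprocessed spectra. My understanding is that its indexing simplifies the peak lists. A crowded spectrum from another compound, or from a mixture, could therefore lose many of the peaks that disagree with your standard while keeping the headgroup ion. It might score above 0.7 in the index and well below it as originally recorded.

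Would precursor matching rescue this? It helps, but repositories contain many isobaric and co-isolated ions. Would the errors merely add an even background? Probably not, because spectral crowding varies with matrix and instrument, so they could look like tissue specificity. Twenty mirror plots chosen for a supplement cannot measure that across 300 queries.

I would treat 600,000 as the number of candidates and the ceiling for this search. I think substantial loss is likely, and keeping half or fewer would not surprise me, but the stated facts cannot supply the fraction.

Schedule a rescoring stage before any tissue counting. Use the identifiers to retrieve the original spectra, recompute the cosine against your standards without the index's filtering, and keep those still above 0.7. Start with a few thousand randomly drawn candidates, which will give you both the retrieval time and a survival fraction to multiply by 600,000. Then process the rest, allowing provisionally for days or weeks of retrieval, and build the heatmap from the survivors, described as spectral matches because headgroup ions cannot distinguish chain isomers. Today, commit to a date for that sample and let its result set the heatmap deadline.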